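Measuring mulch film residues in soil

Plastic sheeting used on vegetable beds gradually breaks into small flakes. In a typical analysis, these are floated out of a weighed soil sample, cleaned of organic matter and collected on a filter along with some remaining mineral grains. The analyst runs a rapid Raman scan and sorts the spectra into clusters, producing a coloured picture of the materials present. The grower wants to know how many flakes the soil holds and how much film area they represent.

A flake usually gives a clearer spectrum near its middle than at its perimeter. Rapid scanning pushes the weaker signals below what clustering can recognise, so the coloured picture tends to show fewer and smaller flakes than the filter holds. Something like half the number and most of the area may be lost. Use spectroscopy to establish what each flake is, and light microscopy to measure it.

1. Load the filter lightly enough that flakes do not touch, secure it flat and capture a darkfield image.
2. Detect objects with local thresholds, treating large and small ones separately. Validate the result against manually outlined images.
3. Collect roughly 20 s of signal from the middle of each object and compare it with reference spectra. Probe a few objects at several spots to confirm that one suffices.
4. Total the confirmed flakes and their image areas.

Flakes with little optical contrast or mixed composition may still require careful mapping. The evidence for the loss is also uneven, so test your own instrument by dividing mapped area by confirmed optical area.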